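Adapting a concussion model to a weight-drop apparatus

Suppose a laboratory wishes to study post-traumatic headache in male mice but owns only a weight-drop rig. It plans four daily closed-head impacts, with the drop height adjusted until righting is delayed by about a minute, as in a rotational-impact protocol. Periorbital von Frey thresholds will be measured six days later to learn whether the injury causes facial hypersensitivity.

Equal righting times do not guarantee equal sensitivity. In young adult male C57BL/6J mice on the CHIMERA device, bregma impacts produce periorbital allodynia, while impacts about 5 mm forward leave day-six thresholds near sham, despite similar righting delays. For weight drop, this is a reason to check. Randomize a pilot to sham, bregma and forward groups, holding impact energy equal and verifying contact with ink. Measure thresholds blind at baseline and day six, and estimate the site difference with a confidence interval. Adopt a site only once it lowers thresholds relative to sham.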